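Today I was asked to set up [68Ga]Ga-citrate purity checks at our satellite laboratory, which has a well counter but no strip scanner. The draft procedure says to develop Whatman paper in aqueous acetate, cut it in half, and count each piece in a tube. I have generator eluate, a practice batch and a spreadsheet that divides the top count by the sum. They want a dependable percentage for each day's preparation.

Two tubes will give me a number whether or not anything has separated. That worries me, because acetate can carry part of the free gallium up paper to about Rf 0.95, leaving the rest near 0.2. The fast part would share a tube with the citrate and raise the apparent purity. Moving the cut cannot help when both occupy the same spot.

I'll order iTLC-SG, which should hold free gallium around Rf 0.1 and let the product reach 0.9. For the tank, I'll add 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid to 100 mL water.

This pattern may not hold everywhere, as labs disagree, so I must map it here. I'll put a few microlitres of eluate on one strip and product on another, develop both for 10 cm, and count them in 1 cm slices, keeping the activity within the counter's linear range. The eluate must peak once, close to the origin, with only background in the product slices. Otherwise I'll switch to methanol/acetic acid (9:1) on iTLC-SG and repeat the mapping.

Once the controls pass, I'll fix the cut in the empty stretch between their peaks, at about Rf 0.5. Daily samples will get identical spotting and development. I'll count both pieces in the same geometry, subtract background and correct to a common time, since the half-life is only 68 minutes. Purity (%) is then 100 × top / (top + bottom), with a customary limit above 95%.

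Each preparation also needs an iTLC-SG strip run in acid-citrate-dextrose solution A, which sweeps both free gallium and product upward. Its origin piece, as a percentage of the whole strip, gives colloid. That figure gets its own spreadsheet column and no further deduction, because the acetate strip's bottom piece should already include it.

Should I add a spike check, I'll remember that excess citrate can complex the spike and lower recovery even when the strips work.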